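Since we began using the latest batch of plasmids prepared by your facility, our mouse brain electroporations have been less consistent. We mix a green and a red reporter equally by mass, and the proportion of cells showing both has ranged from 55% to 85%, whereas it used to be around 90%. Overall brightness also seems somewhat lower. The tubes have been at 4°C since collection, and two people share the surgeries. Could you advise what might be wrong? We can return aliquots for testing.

Our first suspicion is that one or both preps contain less intact plasmid than the label suggests, which would explain both the dimmer signal and the poorer overlap. Please do return about 10 µL of each, plus your working mix and any of the old batch.

These are the causes we would consider, likeliest first:

1. The concentration may be overestimated, because residual RNA or genomic DNA inflates absorbance readings. We will check by dye-based assay and gel, with a digest to confirm identity, then correct the value or replace the prep.

2. The DNA may be nicked or degraded, which an uncut gel will show. Nicked plasmid loses its supercoiling and may travel less far into the tissue during the pulses, missing cells that its partner reaches, so we will check that both preps are mostly supercoiled. Clean plasmid in TE keeps for months at 4°C, but traces of nuclease can damage it, in which case it needs remaking.

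3. Delivery may vary between surgeries. Please sort your results by surgeon and litter. If overlap follows the person, compare injection volume and electrode placement. If both have declined, also inspect the electrodes and delivered current.

4. Endotoxin or salt may have carried over, particularly if embryo survival has fallen. A fresh endotoxin-free prep addresses both.

The most direct test is for one surgeon to inject old and new mixes into littermates, then image them after two or three days with identical settings. Any proven pair can stand in for the old batch. Count green-only and red-only cells separately, since an excess of one points to the other plasmid, while both together suggest a low overall dose. A longer exposure of your existing sections may also reveal double-positive cells that have slipped below threshold.

For your next surgery, mix the stocks well, spin them down and prepare a fresh mix at about 1 µg/µL of each plasmid, matching molar amounts if their sizes differ. Keep the remainder in small aliquots at −20°C. If the new batch performs worse despite passing our checks, we would remake both from fresh colonies.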